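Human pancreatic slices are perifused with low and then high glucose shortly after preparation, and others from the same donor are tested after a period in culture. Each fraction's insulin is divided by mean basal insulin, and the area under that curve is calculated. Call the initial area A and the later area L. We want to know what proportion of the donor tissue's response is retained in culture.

Let B be the response once the tissue has recovered from slicing. Cutting temporarily reduces it to A = kB, where k is below one, apparently even after hours of washing. Then L/A = (L/B)/k, which exceeds the desired proportion, L/B.

Because k is unknown, B must be measured directly. Culture the slices on gas-permeable dishes for about 24 hours, perifuse them, and use that area as the denominator. The evidence for recovery is sparse, so check it by running adjacent slices with and without the rest.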